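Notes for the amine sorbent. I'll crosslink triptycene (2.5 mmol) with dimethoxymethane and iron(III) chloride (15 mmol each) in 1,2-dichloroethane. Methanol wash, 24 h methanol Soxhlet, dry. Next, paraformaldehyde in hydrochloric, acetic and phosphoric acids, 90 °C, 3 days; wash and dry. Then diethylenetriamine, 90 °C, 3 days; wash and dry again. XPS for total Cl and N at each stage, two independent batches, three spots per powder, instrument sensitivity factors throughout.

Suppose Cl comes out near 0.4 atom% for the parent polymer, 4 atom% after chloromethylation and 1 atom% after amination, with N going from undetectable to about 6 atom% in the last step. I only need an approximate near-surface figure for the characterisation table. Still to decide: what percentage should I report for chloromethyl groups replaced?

The raw chlorine loss is (4 − 1)/4, or 75%, so the question is whether anything shifts that much. Trapped iron chloride could contribute, but the parent contains only 0.4 atom% Cl from all sources, and no more iron is added. Treating that as a constant background gives 3.0/3.6, or 83%.

Added amine also dilutes the chlorine. Six atom% N means about two diethylenetriamine units, or 14 non-hydrogen atoms, per hundred detected. Allowing for this lowers either estimate by only three or four points. Two amines for roughly 2.5 chlorines lost is also consistent with substitution plus some bridging.

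Finally, released chloride could remain as amine hydrochloride, making you underestimate conversion. If it supplied half the final signal, conversion would be around 90%. Excess diethylenetriamine and thorough washing should remove most of it, and your Cl 2p spectra can confirm this, since chloride lies near 197–198 eV and C–Cl near 200 eV.

Report roughly 80%, labelled as apparent near-surface conversion from total Cl by XPS, corrected for parent background and amine dilution. List the measured atom percentages alongside it, and don't imply precision better than about ten points.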